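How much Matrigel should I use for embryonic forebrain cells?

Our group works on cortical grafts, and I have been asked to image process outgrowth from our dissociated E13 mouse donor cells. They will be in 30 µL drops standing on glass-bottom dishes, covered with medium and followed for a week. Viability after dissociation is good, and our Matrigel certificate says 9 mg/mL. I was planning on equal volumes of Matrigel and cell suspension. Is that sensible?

Yes, go ahead with equal volumes.

There is a setting where that would probably be too rich. When these cells are packed at around 500,000 per µL into a small, fresh cortical cavity, about 1 part Matrigel to 4 parts medium sets adequately, and richer mixes can leave gaps against the host. The walls and crowded cells may provide the support. Experience with that differs between labs, so anyone grafting should pilot it.

Your drops stand on glass. They have no walls to hold them and no host border to meet, and the gel must survive medium changes by its own strength. The usual minimum of 3-4 mg/mL protein therefore applies.

1. Thaw the Matrigel overnight on ice in the refrigerator. Chill your tubes and tips, and warm the dishes to 37 °C.
2. Multiply the stock concentration by the Matrigel fraction. Yours gives 9 × 0.5 = 4.5 mg/mL, which clears the minimum. Record the lot number.
3. Resuspend the cells in cold medium at twice the final density you want.
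4. For each drop, combine 15 µL of suspension with 15 µL of Matrigel on ice, avoiding bubbles. Make a little extra to cover pipetting losses.
5. Place each drop on dry glass, and leave the dishes in a humidified 37 °C incubator for about 30 minutes.
6. Once the drops have set, run warm medium gently down the side of the dish until they are covered.

Try a few drops before committing a whole preparation. Check that they remain attached and domed after the first medium change, and focus through them to confirm that cells are distributed through the depth. If they slump or break up, raise the Matrigel fraction.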